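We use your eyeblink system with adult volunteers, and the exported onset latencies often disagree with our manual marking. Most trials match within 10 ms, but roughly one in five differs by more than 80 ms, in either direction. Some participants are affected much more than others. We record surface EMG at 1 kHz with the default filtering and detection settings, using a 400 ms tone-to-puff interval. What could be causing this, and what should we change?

Most likely, the detector and your scorers are choosing different events on those trials. Close agreement elsewhere, with large errors in both directions, argues against a clock offset or filter delay.

Early exported onsets usually mean the detector caught a startle, a spontaneous blink or background muscle activity. Late ones suggest it missed a small conditioned response and marked a later burst or the puff reflex. Both depend on a participant's blinking habits and signal quality.

Plot about thirty discrepant trials with both marks on the raw and rectified EMG. Automatic onsets within about 100 ms of the tone suggest startle, while those after 400 ms suggest the reflex.

For early errors, start the scoring window around 150 ms and reject trials with baseline blinks. For late ones, use a threshold based on each trial's baseline, starting near three standard deviations above its mean, sustained for 15 to 20 ms. A 28 Hz high-pass filter followed by rectification and about 10 ms of smoothing is a reasonable starting point. If those options aren't available in your version, apply them to the raw signal offline. For noisy participants, improve skin preparation and check for squinting.

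Validate the settings on fresh participants against two blinded scorers. Where the scorers also disagree, set a rule for double blinks and review those trials manually.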